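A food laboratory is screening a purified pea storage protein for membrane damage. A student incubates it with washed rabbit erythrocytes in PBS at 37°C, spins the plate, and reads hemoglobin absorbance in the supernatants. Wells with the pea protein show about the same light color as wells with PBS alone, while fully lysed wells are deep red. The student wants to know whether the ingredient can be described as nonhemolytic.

**Does matching PBS justify that description?**

No. Protein-free buffer can let washed cells lyse. Pea protein might suppress this loss while causing a similar amount itself.

**What should define 0% lysis?**

Use cells incubated alongside the samples with an inert protein, such as bovine serum albumin (BSA), at equal molarity in identical buffer. The control then receives protein protection too.

**How is the repeat scored?**

Convert absorbances to percent hemolysis with 100 × (A_pea − A_BSA) / (A_full − A_BSA), and show the PBS reading on its own.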